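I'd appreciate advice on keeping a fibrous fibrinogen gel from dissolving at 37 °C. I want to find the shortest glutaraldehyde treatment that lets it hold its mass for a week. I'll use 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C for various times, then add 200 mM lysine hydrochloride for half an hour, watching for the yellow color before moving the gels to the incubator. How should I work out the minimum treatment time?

That yellow color forms more slowly with 200 mM lysine hydrochloride than with 20 mM in your mixture without protein, because the accompanying salt retards it. It forms fastest near 50 mM. That ranking isn't established inside gels, but 50 mM is the right default, so use it from a pH 7.0 stock.

After 30 minutes at 25 °C, expect about a quarter of the glutaraldehyde to remain, judging by solution color. Try washing before incubation. Count the quench in every cross-linking time, and select the shortest total whose gels last the week.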